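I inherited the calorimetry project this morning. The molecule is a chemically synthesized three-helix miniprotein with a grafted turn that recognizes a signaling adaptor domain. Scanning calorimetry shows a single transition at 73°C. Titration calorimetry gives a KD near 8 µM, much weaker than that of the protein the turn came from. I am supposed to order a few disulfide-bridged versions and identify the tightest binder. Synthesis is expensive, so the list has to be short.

My instinct is to cluster the bridges around the turn, since the rest seems solid. But what does that transition tell me? It says that the molecule is folded. The helices could still be offset, holding the turn in the wrong shape most of the time. They are fairly rigid rods, so a bridge twenty residues away might correct that better than a local one, and a gain beyond tenfold is possible.

I will therefore buy three different locations. One bridge will close the far ends of the helices on either side of the turn, one will sit near the splice points, and one will connect the motif to the third helix. Each needs Cβ spacing of about 3.5–4.5 Å and χ3 near ±90°, without sacrificing residues that touch the adaptor or shape the turn.

All three get titrated, along with the parent, once I have excluded covalent dimers. I cannot assume that the parent's concentrations will suit them. A much tighter binder could give a curve too steep to fit, so I will scout first and adjust each separately.

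This reasoning rests on little direct evidence. The measured affinities will settle my choice.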